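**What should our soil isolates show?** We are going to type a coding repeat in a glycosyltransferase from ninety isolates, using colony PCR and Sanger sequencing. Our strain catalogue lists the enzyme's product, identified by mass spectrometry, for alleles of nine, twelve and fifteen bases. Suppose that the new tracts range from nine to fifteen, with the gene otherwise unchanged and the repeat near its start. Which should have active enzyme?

**Best answer:** Reading activity from an open frame means trusting an indirect sign, and that overstates success if the finished protein can fail at its job. It does fail in one phosphorylcholine transferase, where three more bases add a glycine and the modification becomes undetectable. The risk arises when an in-frame length is credited with activity that has only been shown for another length.

Your range holds just three in-frame lengths, and the catalogue documents the product for each. The final function has therefore already been measured for every protein that you would call active. Score by frame as usual, expecting nine, twelve and fifteen to be ON, and ten, eleven, thirteen and fourteen to be OFF.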